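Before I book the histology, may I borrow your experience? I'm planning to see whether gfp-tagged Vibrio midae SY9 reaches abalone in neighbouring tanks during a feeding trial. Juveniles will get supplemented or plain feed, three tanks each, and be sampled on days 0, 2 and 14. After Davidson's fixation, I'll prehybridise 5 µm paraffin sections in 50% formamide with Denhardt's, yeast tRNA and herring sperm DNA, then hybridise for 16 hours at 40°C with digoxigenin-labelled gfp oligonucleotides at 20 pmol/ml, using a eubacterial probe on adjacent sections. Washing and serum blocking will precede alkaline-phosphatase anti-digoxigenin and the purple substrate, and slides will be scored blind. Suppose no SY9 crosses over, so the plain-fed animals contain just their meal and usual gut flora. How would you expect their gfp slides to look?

A wrong conclusion here would most plausibly be purple deposit in plain-fed animals being read as transfer between tanks. The eubacterial probe could not expose this, since those sections are expected to stain anyway.

Working backwards, the substrate reports any active alkaline phosphatase, and abalone gut is rich in its own. Blocking does not inhibit it, and no quenching step is listed. However, the enzyme must first survive acidic, formaldehyde-containing Davidson's fixative, hot wax and 16 hours in formamide. These should destroy most activity, although a residue could show after long development. It would tend to outline the epithelium and would also appear on day 0.

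Probe or antibody could also stick to mucus and food. Formamide, carrier nucleic acids, Denhardt's, washing and serum all act against this, and the probe concentration is reasonable. To mislead, the remainder would have to resemble clusters of bacteria, whereas a diffuse tint or stained particle edges are more likely. Day 0 animals control for this best if they have already eaten the plain feed.

The plain-fed gfp slides should therefore be essentially negative, with natural brown pigment and perhaps faint background, but no discrete purple bacterial signal. Adjacent eubacterial sections should show the resident flora. Developing a no-probe section for the same time would cheaply confirm that residual enzyme is negligible. If it colours, a dilute acid treatment before the antibody is more dependable than levamisole for gut phosphatase. The histology can go ahead.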